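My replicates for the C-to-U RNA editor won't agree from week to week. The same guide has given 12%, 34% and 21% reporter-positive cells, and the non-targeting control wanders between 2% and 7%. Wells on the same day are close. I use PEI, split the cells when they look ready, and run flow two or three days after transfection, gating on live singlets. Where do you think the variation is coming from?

My best bet is transfection efficiency, driven by the state of the cells. Wells agreeing within a day points to something shared by each run, and gating only on live singlets mixes delivery with editing. In order, I'd address these:

1. Cell density and growth vary when you split by eye, and PEI is sensitive to both. Passage on a fixed schedule and seed counted cells 24 hours ahead. For 293Ts, about 100,000 to 150,000 per 24-well should give 60 to 80% confluence. Keep to a narrow passage range and test for mycoplasma.

2. Harvest time matters because editor and fluorescent protein are still accumulating between days two and three, which also raises background. Fix it at 48 hours, give or take two.

3. PEI complexes vary with stock age and mixing. Use single-use aliquots, the same plasmid preps, and one recipe, such as 500 ng DNA with 1.5 µg PEI per well, complexed for 15 minutes in serum-free medium.

4. Gate drift can easily move a dim background from 2% to 7%. Keep cytometer settings fixed, check them with beads, and set the gate by the same rule on reporter-only cells each time.

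The most useful addition is a constitutive fluorescent marker, ideally on the reporter plasmid, although a cotransfected one will do. Score editing within a fixed window of marker brightness, because cells with the most plasmid also have the most background.

Before repeating anything, look at your existing runs. If targeting and non-targeting values rise together, suspect delivery or timing, and check whether the high runs were day three harvests. If untransfected cells shift too, suspect the instrument. Then run one plate with three seeding densities, read at both 48 and 72 hours, to see which reproduces the spread.

If it still wanders, move to a stably integrated reporter or a lipid reagent, and sequence the reporter cDNA to confirm that fluorescence tracks editing.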